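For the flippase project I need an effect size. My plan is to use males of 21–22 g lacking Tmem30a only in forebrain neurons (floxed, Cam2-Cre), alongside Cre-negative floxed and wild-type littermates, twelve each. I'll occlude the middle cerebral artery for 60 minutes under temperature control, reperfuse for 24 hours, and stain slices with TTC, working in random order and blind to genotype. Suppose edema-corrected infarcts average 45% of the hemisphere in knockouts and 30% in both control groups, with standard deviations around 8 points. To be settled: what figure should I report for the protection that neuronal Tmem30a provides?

Your gap is 15 percentage points, or about 1.9 standard deviations. With twelve mice per group, its standard error is about 3.3 points, so the question is whether anything besides neuronal vulnerability could produce that much.

One possibility is that the knockouts receive a deeper ischemic insult. Poorer collaterals can enlarge infarcts considerably, but here they would have to add half again to the lesion, roughly 25 cubic millimetres on top of 50. Your deletion is neuronal and, with the usual CaMKII drivers, develops mainly in the weeks after birth, when the arterial and pial collateral layout is largely established. Littermates of the same weight should also fit the filament similarly. An indirect effect on flow is possible, but one that large is unlikely. Laser Doppler readings during occlusion and reperfusion would be useful support.

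The lesion could also run out of territory. The artery supplies very roughly 50 to 60% of the hemisphere, so knockouts at 45% are approaching the limit. Their spread is the same as the controls', though, which argues against much crowding at a ceiling, and any compression would make your estimate conservative.

Finally, Cre itself or prior neuronal damage from flippase loss could contribute, and agreement between two Cre-negative groups doesn't test that. Cre alone is unlikely to enlarge infarcts by half, and your mice are young, probably six to eight weeks old. Degeneration sufficient to add 15 points of unstained tissue should be obvious in the opposite hemisphere, so check its staining and size in the same slices.

I would report that neuronal Tmem30a is associated with a one-third smaller infarct at 24 hours: 30% versus 45% of the hemisphere, a difference of 15 points with a 95% confidence interval of roughly 8 to 22 against floxed littermates. Equivalently, deletion enlarges the infarct by 50%. This measures having the gene versus lacking it, and does not predict the benefit of raising its expression.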